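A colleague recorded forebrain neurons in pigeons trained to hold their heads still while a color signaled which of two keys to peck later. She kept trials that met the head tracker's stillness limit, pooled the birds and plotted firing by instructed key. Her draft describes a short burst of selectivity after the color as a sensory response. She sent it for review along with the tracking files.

The reviewer replied that a bird can lean toward the instructed key while staying within the limit, and that this alone could produce the burst. Take each pigeon's accepted trials and subtract its pre-cue head position. Predict the key from cue and delay motion with a cross-validated linear discriminant, using shuffled labels to establish chance. Then look for the burst in birds whose motion is uninformative. If it occurs only in birds whose heads give away the answer, describe it as possibly movement-related and withhold the sensory label.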